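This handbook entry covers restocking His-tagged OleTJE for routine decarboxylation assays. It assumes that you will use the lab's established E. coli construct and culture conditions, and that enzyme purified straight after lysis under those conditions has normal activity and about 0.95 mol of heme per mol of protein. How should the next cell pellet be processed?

1. Consider the loading. Strong overexpression often leaves OleTJE about half empty, which warrants incubating clarified lysate for 16 hours with 0.02 mg hemin per mg total protein. At 0.95 heme per molecule, there is almost nothing to fill.

2. Keep the construct and culture conditions unchanged, since that figure applies to them.

3. Plan the usual heme and protein assays, so that the new stock can be dosed accurately.

4. Lyse, clarify, run Ni-NTA and desalt without a hemin incubation, as the extra day would gain you next to nothing.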